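In Epstein–Barr virus-transformed B cell lines, 20 minutes at pH 3.1 on ice strips T cell-detectable epitopes from MHC class II as well as class I, and the cells survive to present again. These molecules display peptide epitopes to CD4 and CD8 T cells, respectively. Treating class II as an acid-resistant control would therefore mislead you.

The acid may release bound peptide, or it may disrupt the complexes or other surface molecules that T cells need. Either way, you can follow the return of recognition with this workable recipe, which isn't known to outperform a brief wash.

1. Wash presenting cells in phosphate-buffered saline. Gently resuspend them in 0.131 M citric acid and 0.066 M Na2HPO4, pH 3.1, for 20 minutes on ice.
2. Neutralise with excess medium and wash several times.
3. Sample immediately, reculture the rest alongside unstripped cells, and sample both over several days.
4. Fix each sample on collection in 1% paraformaldehyde for 10 minutes, quench in 0.2 M glycine for 10 minutes, and wash.
5. Mix 100,000 targets with 2,000 T cells per well and measure interferon-gamma after 18 hours. Include antigen-negative targets for background, and keep responses below saturation.

To test whether recovery needs new antigen synthesis, switch expression off and strip parallel cultures immediately and 48 hours later. With the stable viral nuclear proteins EBNA1 and EBNA3B, class II recovers substantially after either strip. Class I recovers transiently after the first and only slightly after the second. Class II display persists for about a week and outlasts complexes loaded with added peptide, which points to supply from existing protein. EBNA3B can also come from neighbouring cells, whereas EBNA1 shows no such transfer.

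Switching antigen on instead is right for asking how soon a newly expressing cell becomes visible. For these two proteins, class I recognition begins within hours. Class II takes roughly two days, because delivery into that pathway is slow. An endosome-targeted form of EBNA1 is recognised on class II within half a day.

Stripping works for several HLA-DR epitopes and one HLA-DQ epitope from these proteins. Its effect on other class II alleles, antigens or cell types isn't established, so check each new combination.

Compare mock treatment, a wash of one to three minutes, and the 20-minute strip, leaving antigen expression on. Test viability and recognition immediately and after two days of reculture. If cells die or recognition fails to return, try milder conditions. If recognition remains immediately after stripping, adjust the exposure and retest. If cells survive and recognition falls to background and then returns, use the mildest treatment that passes.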